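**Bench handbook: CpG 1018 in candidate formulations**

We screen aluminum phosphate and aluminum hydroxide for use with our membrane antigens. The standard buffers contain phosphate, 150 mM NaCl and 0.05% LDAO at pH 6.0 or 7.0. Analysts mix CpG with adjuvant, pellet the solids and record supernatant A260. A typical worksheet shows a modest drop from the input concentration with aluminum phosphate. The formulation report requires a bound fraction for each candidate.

Such a drop arises whenever CpG leaves solution, whether or not it binds aluminum. LDAO at 0.05% can remove free CpG, probably by precipitation, even at pH 7 in physiological salt with nothing visible. Suspect this first when a negative adjuvant gives partial depletion. The evidence is narrow and other labs' experience is mixed, so verify it with your materials.

1. **Add up LDAO from all stocks.** Antigen can bring detergent into a buffer made without it.
2. **Prepare replicate aluminum-free CpG with zero, carryover and full LDAO at each pH.** The zero tube matters most. A control containing detergent can itself lose CpG, hiding the problem and biasing binding in either direction.
3. **Mix for two hours, refrigerate overnight and centrifuge.** If your process differs, match it, because losses may depend on handling.
4. **Read supernatants against matched blanks.** Appearance cannot establish recovery. CpG 1018 in mg/mL is A260/(25.6 × path length in cm), corrected for dilution.
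5. **Divide each concentration by the detergent-free value.** This gives recovery. If it is low, leave out buffer ingredients one at a time to identify the cause.
6. **Add aluminum only where recovery is complete within replicate error.** Then bound fraction is 1 − (supernatant concentration/control concentration). Isotherms fitted elsewhere would mix binding with other losses.
7. **Measure adjuvant zeta potential without CpG.** Negative surfaces should bind little, although some adsorption is possible. Even aluminum hydroxide is negative in 200 mM phosphate.
8. **Reformulate conditions that fail.** Cut LDAO if the antigen tolerates it. Alternatively, bind CpG to aluminum hydroxide in about 2 mM phosphate before adding antigen, which appears to protect it.
9. **Recheck the complete formulation, fresh and stored.** With antigen present, losses can occur even at 0.001–0.004% LDAO. Other buffers and detergents need their own controls.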